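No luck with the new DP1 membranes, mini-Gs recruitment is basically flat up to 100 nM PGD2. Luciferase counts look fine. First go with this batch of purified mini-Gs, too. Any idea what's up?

I'd suspect the new mini-Gs, either inactive or more dilute than you think, or too little PGD2. Prostanoid receptors can need 10 to 30 times more agonist in membranes than in intact cells. That varies between labs and may not hold for DP1, so check by extending the curve to 10 µM.

If it's still flat, cross old and new mini-Gs with old and new membranes, using vehicle and 10 µM fresh PGD2, or 10 µM BW245C to bypass a degraded stock. Any working Gs-coupled receptor prep can substitute for old membranes.

If failure follows the protein, spin it, check concentration and tag integrity on a gel, and titrate up to about 1 µM before repurifying. If it follows the membranes, check the construct and remake them with protease inhibitors.

Look at the raw baseline too. If it's well above wells without mini-Gs, recruitment may already be near maximal, so try less protein.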